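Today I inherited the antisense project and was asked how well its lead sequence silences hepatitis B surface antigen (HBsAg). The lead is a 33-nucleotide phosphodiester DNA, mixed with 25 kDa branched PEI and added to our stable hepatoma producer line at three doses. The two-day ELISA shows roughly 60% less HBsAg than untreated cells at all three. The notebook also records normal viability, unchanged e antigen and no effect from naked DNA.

I should run a non-targeting 33-mer in PEI and use that as my baseline before quoting any number. It must share the lead's backbone, strandedness, three doses and polymer-to-DNA mass ratio.

My reason is that DNA this short, once packaged in branched PEI, can lower HBsAg by about as much as we are seeing, with no complementarity needed. Healthy cells and steady e antigen fit that explanation, as does the flat dose response. Naked DNA would miss it, and so would adding PEI-only or plasmid wells.

I will take specific silencing as 1 − lead/control. If both land at 40% of untreated, the answer is zero. I will show the two values separately as well, because the ratio assumes that the effects multiply.

This behavior has not been characterized broadly, so I should not dismiss the lead until I see our own control. I will also measure its target RNA and move both oligonucleotides into another carrier, using a fluorescent one to check entry. If the lead beats the control on RNA and antigen there, I will believe it.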